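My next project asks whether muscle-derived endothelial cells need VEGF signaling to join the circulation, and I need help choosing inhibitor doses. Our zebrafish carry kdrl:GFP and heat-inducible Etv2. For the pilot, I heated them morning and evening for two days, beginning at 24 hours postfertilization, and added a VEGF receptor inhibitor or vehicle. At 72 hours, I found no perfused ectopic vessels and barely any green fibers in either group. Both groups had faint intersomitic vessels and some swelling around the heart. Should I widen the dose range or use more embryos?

Restore the response in your vehicle group first, because at present the drug has nothing to reduce. The likely culprit is the four heat shocks. Etv2 is a short-lived signal in normal development, and driving it twice daily can erase the ectopic kdrl:GFP that a lone induction produces. Faint native vessels and swollen hearts without any inhibitor fit that explanation.

1. Without drug, compare a shock at 24 hours, shocks at 24 and 36 hours, and your present schedule. Use 38.5°C for 30 minutes, and give matching heat to siblings that lack inducible Etv2. Include dishes with and without vehicle.

2. At 72 hours, record green fibers, native vessel signal and edema. Expect a strong response from one shock and next to nothing from four. This effect is known only qualitatively and its cause is unresolved, so confirm it before proceeding.

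3. Refine the single shock by trying ages from 22 to 30 hours, after which fast muscle stops responding. Check that Etv2 protein wanes and GFP emerges roughly 8 hours later.

4. Add a muscle lineage label and test perfusion with a circulating dye. Plan on about a quarter of tracked fibers turning green and only a few percent of all tracked fibers entering functional vessels. Divide the number of perfused cells you need in the control by your measured fraction to find how many fibers to follow per group, spread across many embryos.

5. Now titrate the inhibitor, adding it once GFP has appeared so that you test events after reporter activation. Give uninduced embryos each dose too.

6. Compare each dose with induced, vehicle-treated siblings, since even one Etv2 pulse may kill angiogenic sprouts. Use time-lapse imaging, apoptosis staining and a later observation to separate death from delay. Blocking VEGF should reduce survival and maturation.

For any follow-up in human cells, reopen the question of timing. They can convert during several days of steady ETV2, so include that treatment both with and without a washout.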